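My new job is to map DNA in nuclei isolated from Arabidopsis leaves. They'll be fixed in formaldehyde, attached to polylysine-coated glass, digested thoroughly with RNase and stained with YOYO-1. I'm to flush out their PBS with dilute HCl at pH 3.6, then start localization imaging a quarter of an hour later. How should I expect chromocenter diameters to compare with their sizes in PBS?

The obvious worry is dye binding to RNA, but the digestion deals with that. What holds my attention is the sudden replacement of the liquid around an object whose size I want. Crosslinked specimens aren't necessarily rigid, and a fast transition can leave them in a different state from a slow one.

Osmotic intuition says that this flush will enlarge things. Yet formaldehyde-fixed human nuclei lose approximately 40% of their volume within ten minutes in such a solution, or 16% in length if contraction is uniform. With thin evidence and no known mechanism, I can't transfer that number to plants. Still, I suspect undersized chromocenters, which I'd mistake for tightly packed ones.

I'll propose letting the acid build up on the sample, since in human nuclei this preserves size far better and improves the localizations. That means sealing the nuclei under fresh PBS with glucose oxidase at 0.5 mg/ml, catalase at 40 µg/ml and 10% glucose. A duplicate will tell me when the pH nears 3.7, likely in three to five hours. To settle the plant question, I'll take confocal stacks of the same nuclei before and after each procedure and compare volumes.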